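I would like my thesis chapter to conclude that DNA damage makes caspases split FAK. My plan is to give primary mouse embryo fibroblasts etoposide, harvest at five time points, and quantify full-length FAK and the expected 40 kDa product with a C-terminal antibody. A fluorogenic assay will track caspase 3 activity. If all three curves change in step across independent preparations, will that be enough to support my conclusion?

I should add etoposide-treated Fak exon 15 knockouts before claiming any cleavage. They have no FAK to cut but keep the gene's internal transcription unit, so a band arising there cannot be its fragment. My three curves would not be enough, however well they matched. These fibroblasts respond to etoposide by making FRNK, a 40 kDa C-terminal protein, from its own transcript while FAK falls and caspase 3 activates. If the knockouts show the band, as I expect, I will assay FRNK's unique noncoding exon by RT-PCR and rebuild the chapter around new synthesis.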